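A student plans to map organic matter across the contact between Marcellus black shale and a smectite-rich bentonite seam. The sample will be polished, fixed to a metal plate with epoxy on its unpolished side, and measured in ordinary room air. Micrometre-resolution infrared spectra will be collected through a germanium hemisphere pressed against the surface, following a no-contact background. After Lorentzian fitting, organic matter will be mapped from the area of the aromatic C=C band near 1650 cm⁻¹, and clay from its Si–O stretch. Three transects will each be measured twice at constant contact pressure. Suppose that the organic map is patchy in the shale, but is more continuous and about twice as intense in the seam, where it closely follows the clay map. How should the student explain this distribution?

Before explaining the pattern geologically, your student should ask what absorbs near 1650 cm⁻¹ in each rock. Smectite holds water around its interlayer cations, and in room air this can amount to roughly 5 to 15% of its mass. Polishing and mounting do not remove it, and the water bends at about 1630 to 1640 cm⁻¹. The no-contact background corrects for vapour in the beam path, but water inside the sample appears only on contact and stays in the spectrum. A Lorentzian fit cannot reliably separate two broad bands so close together.

The size of this contribution is decisive. Aromatic ring stretching is fairly weak and usually lies nearer 1600 cm⁻¹, while bentonite, being altered volcanic ash, generally contains much less organic carbon than black shale. Ordinary interlayer water could readily supply the entire seam signal, and it would be continuous and follow the Si–O map just as described. Clays can bind organic matter, but that explanation needs the ash bed to be richer in aromatic material than the shale beside it.

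Softer bentonite could also make better contact with the germanium, raising both bands together even at constant pressure. That may add to the contrast and correlation, but it says nothing about which substance is absorbing. Repeating the transects would reproduce both effects.

The likeliest explanation is that the seam map mainly shows water held in smectite, so it should not be reported as organic enrichment or clay–organic association. The shale patches may well be real organic matter, with some contribution from clay water. The student should check whether the band tracks the broad O–H stretch near 3400 cm⁻¹, then remeasure after gentle drying, keeping the sample under dry nitrogen because it rehydrates quickly. Exposure to D₂O vapour is another test, since it moves the water bend to about 1210 cm⁻¹. Organic matter should be remapped using the C–H stretches at 2850 to 2960 cm⁻¹ and the band near 1600 cm⁻¹ that survives drying, with Raman or organic carbon analysis as confirmation because mature kerogen can have weak C–H bands.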